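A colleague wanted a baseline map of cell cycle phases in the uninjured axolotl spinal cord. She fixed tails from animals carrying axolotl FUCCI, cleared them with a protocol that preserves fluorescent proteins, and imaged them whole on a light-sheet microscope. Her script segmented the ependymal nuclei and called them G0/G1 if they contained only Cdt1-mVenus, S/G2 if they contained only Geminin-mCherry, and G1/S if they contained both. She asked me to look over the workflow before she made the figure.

The G1/S label needs changing. With this reporter, mVenus returns before division, so cells show both colors at G1/S and again from late G2 through mitosis. Imaging in three dimensions does nothing to separate them. Her existing counts should read "G1/S or G2/M."

To get G1/S itself, she should give new animals EdU until fixation, for longer than G2 plus M, which is about 9 hours in spinal cord. A brief pulse would miss both groups, since neither is detectably replicating. After setting aside mitoses by their condensed chromatin, she can call unlabeled double-positive nuclei G1/S and labeled ones G2/M. Multiplying the double-positive fraction by its unlabeled share gives the G1/S fraction.

Mitoses and most mCherry-only nuclei should contain EdU at every imaging depth. Unlabeled mitoses in well-stained tissue call for a longer pulse, while many labeled mVenus-only nuclei call for a shorter one.

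Results differ among labs, and evidence from uninjured cord is thin, so she should measure her own split and confirm the color order by filming cells through a whole cycle.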